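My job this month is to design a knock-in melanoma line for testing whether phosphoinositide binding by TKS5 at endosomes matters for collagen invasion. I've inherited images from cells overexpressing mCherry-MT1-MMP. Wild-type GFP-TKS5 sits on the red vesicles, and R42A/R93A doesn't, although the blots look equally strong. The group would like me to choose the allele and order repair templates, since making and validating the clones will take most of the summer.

A vesicle turns green when anything on it holds TKS5, whether lipid, protein or both. These images show that the holding failed, but they can't tell me why.

That matters because the two substitutions do different things. R42A wipes out detectable phosphoinositide binding while leaving MT1-MMP association and most recruitment. R93A leaves most lipid binding while wiping out the association and recruitment. If I knock in both, I could blame lipids for an invasion defect caused by uncoupling MT1-MMP.

So I'll first make the single mutants as plasmids. The test that decides my order is lipid binding alongside MT1-MMP co-immunoprecipitation, with full-length TKS5 and the PX domain alone. Our red marker is the likely recruiter. Each allele should lose one activity and keep the other, which would also reassure me about folding. Strips can miss weak bilayer binding, so I'll add liposomes, and I won't call the association direct.

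Then I'll measure intensity inside segmented endosomes, with comparable GFP and constant MT1-MMP. Simply counting cells with puncta could miss R42A's small drop.

I also want two checks that leave TKS5 unaltered. I'll film wild type in 6 µM SAR405, which should deplete endosomal PI3P within 15 minutes while sparing the invadopodial pool. And I'll compare tailless with full-length MT1-MMP in knockout cells, since native protein would cover for the missing tail. If these agree with the mutants, I can say both inputs contribute. For now, I only know that an intact PX domain is needed.

I expect to order R42A for the lipid question and R93A as a separate comparison. The evidence comes mostly from MT1-MMP overexpression, so I'll remeasure recruitment in the clones, where lipids might count for more. R42A could also disturb lipid binding at invadopodia, so even its invasion phenotype won't by itself place the effect at endosomes.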